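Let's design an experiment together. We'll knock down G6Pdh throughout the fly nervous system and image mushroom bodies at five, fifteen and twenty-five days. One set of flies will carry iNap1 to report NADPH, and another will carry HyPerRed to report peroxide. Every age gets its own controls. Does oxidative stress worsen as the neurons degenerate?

Think about what oxidation should do. HyPerRed goes up, and iNap1, excited at 405 nanometres, goes down. If both go down, suspect your sensors. The evidence is anecdotal, but both seem to go completely dark in old knockdown neurons while controls fade less. Could a reference fluorophore save you? Sick neurons may simply hold less transgenic protein, in which case the reference dims too.

So start with a few twenty-five-day brains: knockdown, control and sensorless, all at the same settings. Then make the sensors move. Try 100 micromolar cumene hydroperoxide followed by 40 micromolar NADPH for iNap1, and 600 micromolar hydrogen peroxide followed by 10 millimolar pyruvate for HyPerRed. That works in digitonin-permeabilized larval eye discs, so it's our first attempt in adults. Check both genotypes at the younger ages too.

Also put flies aside for 4-hydroxynonenal staining, which picks up lipid oxidation from this knockdown at twenty days without any sensor.

If both genotypes shine above background and respond, run all three ages. If either fails, call those samples unmeasurable and bring your last imaging day forward.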